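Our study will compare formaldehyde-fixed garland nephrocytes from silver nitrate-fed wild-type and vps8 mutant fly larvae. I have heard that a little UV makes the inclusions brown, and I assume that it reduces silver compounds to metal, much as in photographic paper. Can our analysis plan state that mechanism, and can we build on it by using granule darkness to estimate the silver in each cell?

**Basis.** Inclusions in this preparation can be just yellowish, and brief UV seems to turn them lastingly brown. The firmest observation is the endpoint: clear brown granules in wild type and almost none in vps8 mutants.

**Permitted claims.** We will not state the mechanism as fact. Reduction to metallic silver is plausible but unproven, and the light could be darkening other lysosomal material. Nor will we convert darkness into silver content, since that relationship has not been established.

**Acquisition.** Cells will be found in brightfield, because searching under UV would dose them unevenly. Every sample, however empty it looks, will receive 10 seconds from a 100 W mercury lamp through the DAPI filter set. Brightfield photographs will follow, with optics and camera settings unchanged throughout.

**Control.** Normal larvae raised without silver will be processed identically. Browning will count as silver only if their cells develop no brown granules. Passing this check does not identify the chemical reaction.

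**Decision.** We will report whether each genotype shows clear brown granules or almost none after matched exposure, and mention reduction only as a possible explanation.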